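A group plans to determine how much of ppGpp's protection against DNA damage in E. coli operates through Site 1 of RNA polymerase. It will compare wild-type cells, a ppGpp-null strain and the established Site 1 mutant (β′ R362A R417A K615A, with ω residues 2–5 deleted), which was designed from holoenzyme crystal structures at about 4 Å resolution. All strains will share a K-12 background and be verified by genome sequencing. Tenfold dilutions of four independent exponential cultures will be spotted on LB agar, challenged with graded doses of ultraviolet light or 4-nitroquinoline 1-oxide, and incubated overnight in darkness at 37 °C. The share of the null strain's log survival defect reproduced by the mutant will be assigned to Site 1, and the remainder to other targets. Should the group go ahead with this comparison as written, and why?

The calculation treats the mutant as a cell that has lost all ppGpp action at Site 1 and nothing else, so we should ask what could break that equivalence.

Several worries go quickly. A shared background and sequencing address stray mutations, including suppressors in the null stock. Darkness prevents photoreactivation, and graded doses with four cultures should reveal large survival differences, although tenfold spots will give only a coarse fraction.

Could the mutant still respond at Site 1? Removing three basic side chains and the start of ω ought to weaken binding considerably. But at 4 Å, side-chain contacts are uncertain, and those structures show holoenzyme, the form that initiates transcription. Protection against these bulky lesions could act through transcription-coupled repair, where polymerase is elongating, has usually released sigma and has a different conformation. Nothing we are given shows that the mutations abolish the response in that state, and neither sequencing nor the allele's established status answers the point.

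Would that change our conclusion? Suppose the null loses three logs and the mutant loses 0.6. We would assign 0.6/3, or 20%, to Site 1. Yet if the mutations removed only a quarter of the site's protection, its true share would be 20%/0.25, or 80%. These values are assumptions, but they show that identical plates could support opposite readings, however many replicates we ran.

We could also err in the other direction, because altering β′ and ω might sensitise cells independently of ppGpp. None of the three strains would expose that.

We should therefore not go ahead with the apportionment as written. We should first test whether purified mutant elongation complexes have lost their ppGpp response relative to wild type, and add the Site 1 mutations to the null background, where they should cause no further sensitivity. We can be confident that the present comparison is ambiguous, although residual Site 1 function remains only a risk.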